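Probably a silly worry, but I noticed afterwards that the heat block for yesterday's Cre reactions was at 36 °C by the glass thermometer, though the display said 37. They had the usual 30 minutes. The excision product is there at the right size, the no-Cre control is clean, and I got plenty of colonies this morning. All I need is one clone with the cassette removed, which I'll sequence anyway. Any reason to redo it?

There's no reason to redo it. Cre works well at 36 °C, and the correct product with a clean control shows that it did the job.

Pick six to eight colonies and screen by PCR across the cassette or by miniprep digest, since Cre reactions rarely go to completion at any temperature. Choose one showing only the excised form, and sequence across the remaining lox site.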